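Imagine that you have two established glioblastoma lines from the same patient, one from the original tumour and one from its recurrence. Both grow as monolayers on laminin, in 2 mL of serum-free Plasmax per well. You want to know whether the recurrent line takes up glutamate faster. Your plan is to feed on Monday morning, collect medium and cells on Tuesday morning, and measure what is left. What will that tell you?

Start with what is in the well. Two millilitres at roughly 100 micromolar is about 200 nanomoles. Established monolayers like these clear that concentration within about three hours. So by Monday lunchtime it has gone, and on Tuesday both lines give you the same answer, which is the amount you pipetted in. Divide by twenty-four, and you are low by about eightfold or more. The cells you harvest have probably also gone some twenty-one hours with next to no glutamate around them.

Now, different labs get different results here, so your first job is to see what your own cultures do. Keep your usual density, volume and feeding routine. Set up laminin-coated wells without cells, too. Measure glutamate in all of them at zero, one, three and twenty-four hours.

If there is plenty left and the change is steady, go ahead with Tuesday's collection. If the curve flattens partway down, or reaches the bottom later, add time points until you can see the fall. And if it approaches zero within hours while the cell-free wells hold up, your cells are clearing it, and each feed is a pulse. You might suspect the astrocyte transporter SLC1A2, but that is only a candidate. This curve cannot separate it from SLC1A3, and you would sample the same way for either.

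For those fast cultures, take several samples inside three hours, say at zero, fifteen, thirty, sixty and ninety minutes. That advice comes from hands-on use, rather than a side-by-side test with endpoint rates. Keep the points on the first straight stretch, well above your detection limit, and go earlier if you have too few. An emptied sample gives you only a minimum rate, so report it that way.

Finally, take the fall in micromolar per hour, subtract the fall without cells, multiply by the volume in millilitres and divide by milligrams of cell protein. You now have net nanomoles per hour per milligram. Compare your two lines on that number.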